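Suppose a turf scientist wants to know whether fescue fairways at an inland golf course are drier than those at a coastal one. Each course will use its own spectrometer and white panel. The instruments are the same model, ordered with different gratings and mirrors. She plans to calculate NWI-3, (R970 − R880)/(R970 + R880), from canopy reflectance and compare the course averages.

**1. What would a quick comparison of the averages get wrong?**

It would count any instrument difference as a difference in turf water status. In wheat, configurations differing in both components give offset NWI-3, and white referencing can't be counted on to remove that. The effect has been reported only in passing, without a size or direction, so she must check her own turf.

**2. What should she measure first?**

She should bring the instruments together and read the same wet and dry patches simultaneously, each with its usual panel, height, field of view and processing. She then subtracts one value from the other for every patch and judges those differences against the course difference she wants to detect. High correlation would not show agreement.

**3. When can she compare the courses?**

Negligible differences allow direct comparison. For systematic differences that matter, she should try subtracting their mean, or fitting a line if they vary with the index. She verifies this on other patches and includes the remaining error. If differences are large and erratic, she compares fairways only within each course.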